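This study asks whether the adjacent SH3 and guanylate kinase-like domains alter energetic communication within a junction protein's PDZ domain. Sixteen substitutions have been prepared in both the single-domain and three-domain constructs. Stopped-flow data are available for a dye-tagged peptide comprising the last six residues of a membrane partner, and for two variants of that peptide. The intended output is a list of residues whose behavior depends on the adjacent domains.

A coupling energy describes the protein, ligand and label together. Distal couplings seen at two positions of a minimal peptide can therefore vanish with a longer one of comparable affinity. No residue will be listed on hexapeptide data alone.

Both constructs will also be measured with a natively extended fifteen-residue peptide carrying identical substitutions. Dissociation constants will be calculated as koff/kon from conformationally matched phases, which will be identified.

Coupling is defined as RT ln[(Kp × Kl)/(Kw × Kpl)], with p, l, pl and w denoting protein, ligand, double and no mutation. Negative values signify superadditive weakening. Single-domain values will be subtracted from three-domain values, with errors propagated from repeated cycles. Differences under 0.3 kcal/mol, or within uncertainty, will not be interpreted.

The deciding criterion is persistence at both lengths. Differences confined to one ligand will be reported with its length and label. Because prior evidence is sparse, no direction of change is assumed. Length and dye position will remain confounded unless the dye is relocated or unlabeled competition is added.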